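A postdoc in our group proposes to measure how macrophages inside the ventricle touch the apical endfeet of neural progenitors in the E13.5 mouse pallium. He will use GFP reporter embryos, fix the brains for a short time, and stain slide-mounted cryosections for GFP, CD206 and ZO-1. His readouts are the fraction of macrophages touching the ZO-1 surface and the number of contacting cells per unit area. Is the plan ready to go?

The antibodies are suitable, but the preparation would distort both readouts. In a living E13.5 embryo, almost every intraventricular macrophage rests on the ventricular surface. Cryosections show markedly fewer there, and some turn up in the lumen or on the slide. He would score those as cells that make no contact.

Floating bare, unfrozen tissue through the stain is no cure, because it leaves some areas at their living density and others nearly bare. Handling probably knocks cells off the exposed face.

He should use the following procedure, which keeps both abundance and location close to those in life.

1. Fix the embryos intact, overnight at 4°C, in 4% paraformaldehyde.
2. Embed a hemisphere in 1% agarose and section it at 500 µm with a vibratome.
3. Transfer each slice in its agarose to a coverslip with a 1 mm pillar at each corner. Gently add further 1% agarose and cover it with a second coverslip.
4. Let the gel set and take both coverslips away.
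5. In a few slices, count surface macrophages by their own fluorescence and record the fields.
6. Stain the slices in their gel overnight at 4°C with anti-GFP (1:1000), anti-CD206 (1:300) and anti-ZO-1 (1:500). Follow with secondary antibodies at 1:1000.
7. Collect confocal stacks and recount the recorded fields.

Nobody has established how much of the benefit comes from the second embedding as opposed to the fixation and cutting, so he should keep all of them. He should also inspect ZO-1 at each depth he scores, since even labelling through the slice cannot be assumed.

If the first counts are patchy or the second counts are lower, he should go back over dissection, fixation, cutting and the gel. Once coverage is even and the counts agree, he should measure contacts in these slices and drop the cryosections.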